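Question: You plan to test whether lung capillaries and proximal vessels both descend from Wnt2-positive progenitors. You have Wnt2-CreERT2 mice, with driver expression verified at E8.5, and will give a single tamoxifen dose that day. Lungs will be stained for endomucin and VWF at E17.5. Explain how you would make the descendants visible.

Model answer: Mistimed driver expression, the obvious risk, has already been excluded. However, a negative answer would depend on the label having caught all the relevant cells. Any that slip through make their population's contribution look smaller. In chicken spleen, some dendritic cells inexplicably fail to show a receptor's reporter despite carrying the receptor, so counting by fluorescence loses them.

Here the losses are progenitors that express Cre without recombining. Their capillary offspring would be dark, falsely implying a separate origin.

I would therefore select for recombination efficiency, which can vary over tenfold among Rosa26 reporters regardless of brightness. For this driver, R26R-EYFP greatly exceeds mTmG, though why is unknown. I would compare the two in littermates, amplify with anti-GFP, and search thick sections for labelled endomucin-positive, VWF-negative cells. I would include uninduced controls and base the capillary verdict on EYFP, however bright mTmG made the proximal vessels.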